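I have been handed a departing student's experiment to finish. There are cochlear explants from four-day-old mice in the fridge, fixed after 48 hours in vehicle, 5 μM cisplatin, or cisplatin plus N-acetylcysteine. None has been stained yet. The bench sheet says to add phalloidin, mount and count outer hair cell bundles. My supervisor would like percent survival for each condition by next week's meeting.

Before mounting anything, I must add an antibody against myosin VIIa, so that I can require a cell body under every bundle I count. Cisplatin leaves some bundles standing without their cells, perhaps one cell in fifteen at this exposure. Following the sheet would make the drug look milder than it is. Phalloidin alone would have served for the same exposure to gentamicin, which does this much less often.

Could I just subtract that share? No, it is too loosely established, and the protectant might change it.

I will book the confocal and take full-depth stacks over 220 μm, one fifth of the way in from each end, keeping the two sites apart. I need to scroll through the slices, because projections can pair a bundle with the wrong body.

My spreadsheet gets three columns: both structures, bundle only and body only. For each condition, I will divide the mean of the first column by its vehicle counterpart and multiply by 100. Body-only cells might be alive, so they get their own panel. I will label the main graph "intact at fixation."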